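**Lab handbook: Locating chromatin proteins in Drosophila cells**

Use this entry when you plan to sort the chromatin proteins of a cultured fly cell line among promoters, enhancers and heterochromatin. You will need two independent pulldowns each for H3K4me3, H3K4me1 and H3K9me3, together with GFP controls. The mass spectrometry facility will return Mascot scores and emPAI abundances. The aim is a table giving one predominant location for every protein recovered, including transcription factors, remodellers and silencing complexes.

1. **Flag every Polycomb subunit before reading the scores.** Include the PRC2 proteins E(z), Su(z)12 and Esc. In mouse embryonic stem cells, promoter-bound PRC2 scores a little higher with H3K4me1 than with H3K4me3, so ranking alone misplaces it at enhancers. Whether fly cells share this error is unknown, and flagging takes minutes.

2. **Average emPAI over the two pulldowns for each mark.** This limits the influence of one preparation.

3. **Remove weak identifications and background.** Require a Mascot score of at least 50 in one or more mark pulldowns. The best average must be at least fivefold above each GFP control and threefold above at least one other mark. Exclude cytoskeletal and cytoplasmic proteins.

4. **Make provisional calls from the highest average.** H3K4me3 indicates promoters, H3K4me1 enhancers and H3K9me3 heterochromatin.

5. **Record every H3K4me3/H3K4me1 ratio.** A protein can pass the threefold filter against H3K9me3 while the other two marks are almost level.

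6. **Inspect reference proteins in each replicate.** Use the largest RNA polymerase II subunit and an enhancer binder established in your line. If their ratios look alike, troubleshoot first, since the pulldowns are not separating the two locations.

7. **Compare PRC2 with those references.** Keep a promoter call if it clearly prefers H3K4me3. If it nearly ties or prefers H3K4me1, assign it from ChIP-seq in the same line, and withhold any enhancer call you cannot check. Its subunits are recovered together, so their agreement is not independent support.

8. **Set a working margin.** With no established cutoff for a near tie, begin from the margins of any calls that conflict with available ChIP-seq.

9. **Finish the table.** Retain the other proteins' calls where the margin is clear, and enter near ties as ambiguous unless ChIP-seq resolves them.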